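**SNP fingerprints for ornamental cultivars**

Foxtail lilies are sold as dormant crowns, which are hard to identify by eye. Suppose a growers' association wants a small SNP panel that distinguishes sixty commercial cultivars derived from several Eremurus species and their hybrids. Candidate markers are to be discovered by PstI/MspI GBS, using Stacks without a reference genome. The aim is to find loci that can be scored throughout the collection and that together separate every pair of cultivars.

A hurried analysis could conclude that these cultivars have few loci in common and few SNPs to distinguish them, when the shortage comes from the reference. In a varied, multi-species plant panel, cstacks can leave out the great majority of shared tags and give no sign of it. This can happen with PstI/MspI, and it is not known whether lower depth offers protection. Almost identical tags that remain in the reference then hide further SNPs.

The following procedure addresses both losses.

1. Assemble the reads of each cultivar with ustacks.

2. Collect the consensus sequences in one artificial FASTQ file, supplying uniform quality values and recording the source cultivar in each name.

3. Process this file with ustacks at -m 1, so that a sequence occurring only once can still seed a stack. This replaces cstacks and is potentially the largest gain. The settings -M 2 -N 4 are serviceable for diverse material, although others may be better. For any polyploids, choose values that unite alleles but separate subgenome copies.

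4. Count the cultivars contributing to each tag, and apply a presence threshold of 50% or 70%. The stricter value suits fingerprints, which must be widely scorable.

5. Compare all remaining tags with one another by blastn. Represent each group sharing at least 98% identity by one sequence.

6. Align each cultivar's reads to these representatives and call SNPs.

7. Measure the effect of step 3 on a subset containing the deepest libraries and the least related cultivars. Merge it by both methods, holding mismatch and presence criteria constant. Comparable tag counts make either method acceptable. A much larger ustacks set that contains nearly the whole cstacks set favours ustacks.

8. Examine tags found only by ustacks for repeats and excess heterozygosity, because recovering a tag does not demonstrate that it genotypes correctly.

For the association's panel, choose from the SNPs that pass these checks on the collapsed reference, adding markers until every pair of cultivars differs at several loci.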